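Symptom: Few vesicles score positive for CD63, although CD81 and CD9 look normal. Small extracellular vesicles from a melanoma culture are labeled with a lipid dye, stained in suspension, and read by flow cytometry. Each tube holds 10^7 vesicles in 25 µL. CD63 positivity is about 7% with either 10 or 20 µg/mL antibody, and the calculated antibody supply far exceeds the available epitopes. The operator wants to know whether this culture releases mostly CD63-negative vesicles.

Likely cause: The reaction may be too small for this many vesicles. CD63 positivity in 25 µL can be about a quarter of that in 100 µL while CD81 and CD9 stay unchanged. Doubling antibody may not help, so neither a flat titration nor calculated excess proves complete labeling. The mechanism is unsettled.

Remedy:

1. Restain 10^7 vesicles with 10 µg/mL CD63 antibody in 100 µL, beside the 25 µL reaction. Mix for 45 minutes at room temperature in the dark, then remove free antibody with a 300 kDa filter.
2. At both volumes, cross 2.5–20 µg/mL antibody with 2.5 × 10^6 to 10^7 vesicles. Gate against an isotype at each concentration.
3. Compare percentages, because intensity can stay flat while positivity changes.
4. Adopt the cheapest condition where more antibody, more volume and fewer vesicles all fail to raise the percentage.
5. Repeat separately for each marker.

The evidence covers one cell line and one antibody per marker, and even 100 µL may leave some CD63 unlabeled.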